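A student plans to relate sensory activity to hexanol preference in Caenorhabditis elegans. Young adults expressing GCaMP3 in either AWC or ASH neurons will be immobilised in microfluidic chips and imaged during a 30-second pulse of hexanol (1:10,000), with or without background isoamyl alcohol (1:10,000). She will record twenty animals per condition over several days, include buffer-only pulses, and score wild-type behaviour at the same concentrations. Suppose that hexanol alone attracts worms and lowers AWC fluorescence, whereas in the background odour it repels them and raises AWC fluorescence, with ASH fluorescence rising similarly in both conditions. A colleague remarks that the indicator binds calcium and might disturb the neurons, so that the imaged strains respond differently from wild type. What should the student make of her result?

The obvious reading is that background odour reverses AWC's response to hexanol, and that this accompanies the switch from attraction to avoidance. AWC is normally inhibited by attractive odours, and its activation promotes turning, so both directions fit the behaviour. ASH responds similarly in both conditions, so its calcium signal does not account for the switch.

The indicator could undo this if it created the reversal. GCaMP3 does buffer calcium, but the expected effect is a smaller or slower transient, which would not turn a fall into a rise. The same AWC strain is also imaged in both conditions, so any buffering is shared. An artefact would have to flip the signal only in isoamyl alcohol, and happen to match the behavioural switch in wild-type worms carrying no indicator. That is implausible, and the buffer-only pulses already cover responses to flow switching.

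The obvious reading holds. She should report that AWC's response to hexanol changes sign with odour context, correlating with preference, while ASH's response stays about the same.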